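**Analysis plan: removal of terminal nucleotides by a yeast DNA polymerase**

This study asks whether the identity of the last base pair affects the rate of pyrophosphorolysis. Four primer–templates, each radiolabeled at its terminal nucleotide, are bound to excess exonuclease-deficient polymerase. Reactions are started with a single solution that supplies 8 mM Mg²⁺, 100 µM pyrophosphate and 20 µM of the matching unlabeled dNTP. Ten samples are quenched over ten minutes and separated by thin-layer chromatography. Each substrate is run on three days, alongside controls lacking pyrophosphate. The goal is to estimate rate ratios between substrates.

**Validity of the sampling period.** Long incubations become unreliable when PPi exceeds what stays dissolved with magnesium, roughly 5 mM. In that range, the reagents must first meet at initiation, and only about 30 seconds are available for measurement. This study uses 100 µM, some fifty times less. The combined starting solution and the full ten minutes are therefore acceptable, and standard analysis applies. Magnesium is in eightyfold excess over PPi and is the same in every reaction, so no adjustment for free metal is needed.

**Procedure.**

1. For each lane, we will subtract background and divide the dNTP signal by the sum of the dNTP and DNA signals.
2. We will subtract the fraction released in the matching control without PPi.
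3. We will fit each time course to F(t) = A(1 − exp(−kt)) by nonlinear least squares, retaining all ten points. Samples will be excluded only for recorded handling or separation failures.
4. We will inspect residuals and confirm that sampling spans at least three half-lives, calculated as 0.693/k. A substrate that reacts too slowly will be rerun for longer, and one that is mostly consumed by the first sample will be rerun with earlier quenches.
5. We will model ln(k) with substrate as the factor of interest and day as a block. Each independent time course will count as one replicate.
6. We will exponentiate the pairwise differences to obtain rate ratios, with Tukey-adjusted 95% confidence intervals. Amplitudes will be tabulated separately.

**Interpretation.** Results will be reported as observed rate constants at 100 µM PPi under the stated conditions. One concentration cannot separate kmax from Kd,app. A difference between substrates could also reflect how much of each complex occupies the pretranslocated state, which productive PPi binding requires. We will therefore not assign differences to a particular step.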